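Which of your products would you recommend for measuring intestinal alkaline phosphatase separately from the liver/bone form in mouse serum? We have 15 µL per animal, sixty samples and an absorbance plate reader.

I don't have a product catalogue to recommend from, but any colorimetric pNPP alkaline phosphatase kit plus levamisole should work. Levamisole inhibits the liver/bone enzyme while largely sparing the intestinal form.

Run 2 µL serum per 100 µL reaction, in duplicate with and without 1 mM levamisole, using 8 µL per mouse. Read kinetically at 405 nm and 37 °C for 30 to 60 minutes. The resistant rate estimates intestinal activity, and the difference estimates liver/bone. Buy enough for about 300 wells.

First titrate levamisole against mouse liver and duodenal extracts, since even slight liver/bone breakthrough can inflate a small intestinal signal. If separation is poor, cross-check with 10 mM L-phenylalanine, which preferentially inhibits the intestinal form.

Avoid EDTA and phosphate buffers, and match feeding status, because dietary fat raises serum intestinal activity.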